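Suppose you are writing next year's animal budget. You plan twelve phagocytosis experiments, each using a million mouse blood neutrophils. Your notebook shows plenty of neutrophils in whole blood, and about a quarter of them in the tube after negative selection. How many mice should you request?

Those missing three quarters should catch your eye. Mouse neutrophils often carry platelets, which probably drag them into the discarded fraction, and spinning won't detach them. So before budgeting, get approval to pilot platelet depletion, injecting about 2 µg/g of anti-GPIbα intravenously several hours to a day before bleeding. You may double or triple your yield. The evidence is slim, so check recovery, activation and phagocytosis against isotype controls. Then divide a million by your measured cells per mouse, round up, and multiply by twelve.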